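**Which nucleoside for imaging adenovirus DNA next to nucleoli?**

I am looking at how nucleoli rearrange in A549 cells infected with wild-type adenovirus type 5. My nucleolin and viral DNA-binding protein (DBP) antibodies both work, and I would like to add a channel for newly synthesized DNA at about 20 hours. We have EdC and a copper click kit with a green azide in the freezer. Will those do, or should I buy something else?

Your cells are A549, and that settles it: use the EdC you have. The cell line matters because EdC fails to label adenoviral DNA usefully in HEK293 and HER911, the complementing lines used for E1-deleted vectors. There you would need vinyl-deoxyuridine and an intercalating acridine orange–tetrazine. A549 cells incorporate EdC into viral DNA well, so that purchase is unnecessary.

Add 2.5 µM EdC from 16 to 20 hours after infection. Fix for 15 minutes in 3% paraformaldehyde, quench for 10 minutes in 25 mM ammonium chloride, and permeabilize for 5 minutes in 0.5% Triton X-100. Run the click reaction according to your kit, and put your two antibodies in red and far-red.

Include an infected coverslip that receives the click mixture but no EdC, to establish background. Viral signal should rise above that level and coincide with DBP. An uninfected coverslip given EdC is also helpful, because cells in S phase label their own DNA and you will want to recognize that pattern.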